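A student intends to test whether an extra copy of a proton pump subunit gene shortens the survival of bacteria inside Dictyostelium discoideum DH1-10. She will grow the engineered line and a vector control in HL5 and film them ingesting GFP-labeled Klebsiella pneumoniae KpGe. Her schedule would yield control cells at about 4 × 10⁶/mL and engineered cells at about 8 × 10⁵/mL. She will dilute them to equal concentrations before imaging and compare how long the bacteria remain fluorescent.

**1. Which step matters most, and why?**

She must harvest both lines at the same density. For DH1-10 grown in HL5 to 2–5 × 10⁶ cells/mL, ingested KpGe lose fluorescence with a half-life of about fifteen minutes, whereas sparse cultures are expected to take only a few. The gap is most plausibly due to dense growth, although cell stocks or assay conditions could contribute. Her schedule could therefore make the engineered line look several times faster even if the gene does nothing. Diluting just before imaging equalizes cell numbers but leaves the growth histories different.

**2. How should she choose the shared density?**

She should time the control first, since a very quick baseline could mask an acceleration. On one day, she images control cultures grown to about 7 × 10⁵ and 3 × 10⁶/mL, loading equal numbers of amoebae with the same bacterial suspension. She times about 30 bacteria per culture, counts uptake per amoeba, and repeats the comparison once.

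Sparse cells that are already slow should be kept. Dense cells are the choice when only they are slow and their uptake is maintained. When both are fast, or dense cells feed poorly, the first thing to try is sparse cells with shorter frame intervals and more events.

**3. Supposing the pilot favors dense cultures, how does she obtain her answer?**

She grows both lines to 3 × 10⁶/mL, verified by counting, and washes amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. After the bacteria have settled for 5 minutes in a glass-bottom well, she adds one amoeba per three bacteria. She records five planes, 3 µm apart, every 30 seconds for two hours. In each of eight independent experiments, she follows about 30 bacteria from each line and confirms similar uptake.

She then plots Kaplan–Meier fluorescence survival from engulfment, censoring bacteria that outlast tracking, and takes the area under each curve (AUC) over 0–75 minutes. Each experiment supplies one replicate of 100 × control AUC / engineered AUC. If these values are consistently above 100, she concludes that the engineered line destroys bacteria faster at that density.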